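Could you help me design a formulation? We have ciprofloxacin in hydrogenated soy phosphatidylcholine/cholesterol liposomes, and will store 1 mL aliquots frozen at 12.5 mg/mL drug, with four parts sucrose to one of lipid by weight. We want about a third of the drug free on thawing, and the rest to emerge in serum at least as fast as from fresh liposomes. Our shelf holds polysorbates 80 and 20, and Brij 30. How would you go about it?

Most people would ask whether you have enough cryoprotectant, but your 4:1 ratio is the recommended one. I'm more concerned that you will choose a membrane additive for what it does in liquid, and then freeze it. Protection that suffices for plain vesicles need not cover an added ingredient, even a close relative of one that works. Freezing can also crystallize a concentrated cargo, leaving less in solution to drive release.

Here, picking the wrong bottle would cost you the batch, and even the right one will leave the trapped drug emerging more slowly than you want.

Polysorbate 80 agglomerates these liposomes on freezing despite sucrose, whereas polysorbate 20 and Brij 30 don't. Nobody knows why. Those two mainly add an initial burst, and the remainder still releases at roughly half the unfrozen rate.

For your burst, start with 0.2% polysorbate 20, which frees about 35%. Mix, wait thirty minutes, and freeze in liquid nitrogen. Pilot neighbouring concentrations alongside unfrozen and surfactant-free frozen controls. Thaw at room temperature, vortex, and reject anything that shows deposits or growing cloudiness within thirty minutes. Choose the concentration from free drug measured after thawing. If the fast remainder is essential, give up frozen storage and use 0.2–0.4% polysorbate 20 under hypotonic conditions.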